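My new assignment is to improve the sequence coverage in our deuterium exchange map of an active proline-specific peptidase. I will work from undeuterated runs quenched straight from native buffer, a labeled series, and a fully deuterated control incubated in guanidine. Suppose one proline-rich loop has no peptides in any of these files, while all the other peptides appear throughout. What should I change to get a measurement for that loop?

The prolines remind me that human prolyl oligopeptidase reportedly loses some peptides containing proline and alanine during incubation in strong, near-neutral guanidine. That problem would show up as peptides that are present in the undeuterated reference but absent from the fully deuterated control. I would then compare controls made with and without an active-site inhibitor.

My loop, however, is also absent from the reference and the labeled series, and those never go through the long incubation. Whatever happens in the control tube cannot account for a gap that exists without it. The control also keeps every peptide that the reference contains, so an inhibitor has nothing to restore there.

This is an ordinary coverage gap. Pepsin cuts poorly around prolines, so the loop may be ending up in fragments that are hard to recover or identify. I will work on undeuterated protein, checking that the search allows long peptides and then adjusting digestion and chromatographic separation. For the peptides already mapped, I will go on using the existing control.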